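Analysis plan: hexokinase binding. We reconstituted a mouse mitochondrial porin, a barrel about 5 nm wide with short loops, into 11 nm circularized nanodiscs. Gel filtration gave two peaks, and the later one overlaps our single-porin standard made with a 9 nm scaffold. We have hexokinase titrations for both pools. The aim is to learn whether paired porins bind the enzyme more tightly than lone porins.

We will establish copy numbers before fitting affinities, because labeling the earlier pool "paired" could invert the conclusion. Two barrels span 10 nm, exceeding the 9 nm bilayer. Within a fixed belt, the second replaces lipid and can make the particle compact enough to overlap the smaller standard. The later pool is therefore provisionally the paired one. Evidence for this reversal is limited, so we will keep the pools separate, count barrels in cryo-EM class averages, and cross-check by calibrated densitometry, taking copies as twice the porin-to-scaffold molar ratio.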